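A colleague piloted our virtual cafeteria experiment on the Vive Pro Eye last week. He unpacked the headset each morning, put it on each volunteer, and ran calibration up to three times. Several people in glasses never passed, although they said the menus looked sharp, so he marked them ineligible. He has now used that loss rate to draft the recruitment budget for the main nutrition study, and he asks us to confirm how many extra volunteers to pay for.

Retest those volunteers with a corrected fit before budgeting for any losses. Glasses can press the headset's lower rubber flaps over its infrared illuminators even while the menus look sharp, and repeating calibration leaves them covered. A cold headset also fogs. Warm it until the glasses and headset lenses stay clear, fold the flaps down as it goes on, check that they stay down, and recalibrate. Most wearers should pass, but the share recovered is not established, so budget from the failures that remain. Expect their gaze data still to be less accurate and precise.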